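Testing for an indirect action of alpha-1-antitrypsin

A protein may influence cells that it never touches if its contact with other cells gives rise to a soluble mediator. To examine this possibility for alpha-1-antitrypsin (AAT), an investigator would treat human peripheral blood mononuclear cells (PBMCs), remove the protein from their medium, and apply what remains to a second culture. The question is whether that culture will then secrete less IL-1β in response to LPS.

The source of the AAT can decide the whole outcome. Native Zemaira produces filtrates that reduce secretion by around one quarter to one half. Prolastin, recombinant AAT and affinity-purified AAT produce no detectable reduction, and chemical oxidation abolishes the activity of Zemaira. The customary practice of equalizing protein concentration and buffer is therefore insufficient.

Begin by exchanging native Zemaira into PBS, guarding it against oxidants. Incubate PBMCs with 4 mg/ml for 30 minutes in serum-free RPMI. Because intact AAT also lowers IL-1β, pass the supernatant through a 3 kDa membrane. Process two controls identically: medium from PBS-treated cells, which sets the baseline, and AAT incubated without cells, which should be inactive. Culture fresh PBMCs, from the same donor or another, in each filtrate with 1 µg/ml LPS. After six hours, assay secreted IL-1β. Its mRNA and the release of TNF, IL-6 and IL-8 show no detectable change and cannot serve as substitutes.

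Unlike the inactive preparations, Zemaira carries abundant free thiols. Reduction during manufacture is thought to free its single cysteine, Cys232, allowing a small inhibitor to form on incubation with cells. An altered conformation or a co-purified protein remains possible, however, so neither selecting a thiol-rich product nor reducing an inactive one is a proven remedy.

The effect is established for adherent and total PBMCs from healthy donors. It needs checking with new lots, serum or patient cells, and cannot be assumed in vivo. ATP-triggered release behaves differently, being inhibited by oxidized rather than native Zemaira.

To qualify another product, run it beside Zemaira in several donors, each product with its own cell-free control. Resolve any carryover first, then require release consistently below the donor's PBS baseline, beyond replicate variation. When both products fail, investigate the assay and the Zemaira lot. Adopt the alternative if it passes, and use Zemaira if it alone succeeds.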